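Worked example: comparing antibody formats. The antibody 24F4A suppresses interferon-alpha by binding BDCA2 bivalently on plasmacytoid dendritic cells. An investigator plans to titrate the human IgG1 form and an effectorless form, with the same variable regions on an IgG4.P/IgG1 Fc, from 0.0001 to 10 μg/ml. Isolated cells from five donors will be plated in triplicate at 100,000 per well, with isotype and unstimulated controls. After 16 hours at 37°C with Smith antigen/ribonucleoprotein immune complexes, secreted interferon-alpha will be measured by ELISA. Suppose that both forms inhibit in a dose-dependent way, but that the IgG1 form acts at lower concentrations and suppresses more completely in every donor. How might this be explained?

Picture what one of your plasmacytoid dendritic cells encounters. Within minutes of antibody arriving, either form begins to crosslink BDCA2, triggering inhibitory signalling through its associated FcR gamma chain and then internalisation. Meanwhile, the cell needs CD32a (FcγRIIa) to capture the immune complexes and deliver their RNA to endosomal TLR7. Interferon accumulates over the following hours, so your 16-hour sample largely reflects those early encounters.

With the IgG1 form bound, the cell also has a functional Fc tethered right beside CD32a. At that high local concentration, the Fc can occupy the receptor and draw it inside along with BDCA2. The cell then receives the inhibitory signal and loses some of its ability to take up the stimulus. With the effectorless form, it receives the signal but keeps that entry route.

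You might wonder whether the Fc swap simply weakens BDCA2 triggering, since hinge geometry can influence agonism. However, the variable regions are identical, and the stabilised IgG4.P hinge preserves bivalency. A consistent loss of both potency and maximal suppression would need a substantial signalling defect, which is unlikely when both arms still bind normally. Killing of IgG1-coated cells is also an unlikely explanation, because an isolated preparation contains few natural killer cells or other effectors.

The best explanation is therefore that both forms inhibit through BDCA2, while the IgG1 adds Fc-dependent blockade and downregulation of CD32a, reducing immune complex uptake. Your isotype control would not reproduce this efficiently because it is not anchored to the cell. If you want to confirm the mechanism, I would expect greater loss of surface CD32a with the IgG1, and similar inhibition by both forms when you stimulate with CpG-A, which does not need CD32a for entry.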